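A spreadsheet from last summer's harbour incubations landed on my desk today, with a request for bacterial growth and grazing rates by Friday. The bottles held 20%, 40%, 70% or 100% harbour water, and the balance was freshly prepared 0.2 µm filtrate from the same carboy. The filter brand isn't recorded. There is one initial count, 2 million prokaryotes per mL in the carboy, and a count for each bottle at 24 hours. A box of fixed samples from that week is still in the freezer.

Everything hangs on the starting values, and I don't have them. Multiplying the carboy count by each percentage would assume that the filtrate was empty. A more realistic default is that it held around 10% of the harbour's prokaryotes, chiefly the smallest ones.

I'll search the freezer box first. Fixed time-zero mixtures would give me the starting counts directly. Failing that, a filtrate tube and a matching harbour tube would give me the passage fraction f, as the ratio of their counts. I must include the faintly staining cells and avoid treating that filtrate as background.

If neither turns up, I'll reconstruct each start as 2 million × [D + (1 − D) × f], with D as the harbour-water fraction. Membrane material matters and ours is unknown, so I'll use f = 0.1. That gives 560,000, 920,000 and 1,460,000 cells per mL for the diluted treatments, where proportions alone give 400,000, 800,000 and 1,400,000.

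Next I'll take the natural log of final over starting abundance and divide by one day. The revised starts lower the three rates by about 0.34, 0.14 and 0.04 per day. I'll fit those rates and the undiluted ones against the original D, which remains my index of grazers. Growth is the intercept and grazing is the slope with its sign reversed. Both would have come out too high with the uncorrected starts.

Then I'll refit with f = 0.01 and f = 0.23. The correction to the 20% treatment runs from about 0.04 to 0.65 per day across that span, so Friday's report must show the range and say that f was assumed from sparse evidence.

Arithmetic won't undo the change in community, since the cells that pass differ taxonomically from those held back. I'll state that too. For the next run, I'll ask for the membrane type, a filtrate count per batch, initial counts of all mixtures and an incubated bottle of filtrate alone.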